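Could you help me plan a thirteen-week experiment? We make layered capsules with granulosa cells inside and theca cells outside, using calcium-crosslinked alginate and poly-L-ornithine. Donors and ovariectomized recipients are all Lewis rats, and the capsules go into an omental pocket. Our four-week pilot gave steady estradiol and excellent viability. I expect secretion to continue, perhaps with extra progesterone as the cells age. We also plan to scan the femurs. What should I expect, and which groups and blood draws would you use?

Put your effort into weekly estradiol measurements all the way to day 90. Your pilot ended before the period of concern. With your formulation, estradiol may start a partial decline at about day 40-60 with no rise in progesterone. Suppressed gonadotropins, unbroken capsules, live cells and scant fibrosis can all accompany that loss, so they won't warn you.

It may not happen in your hands. Calcium gels perform differently between labs, without a known explanation, and uncoated subcutaneous beads in hyaluronic acid can keep working for twelve weeks.

Before surgery, consider making half your capsules with strontium chloride, leaving everything else the same as in the calcium half. Pick the concentration from a small pilot of integrity, survival and secretion. The swap can avert visible calcification and preserve estradiol, but it rests on little evidence, so treat it as something to test.

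Add an ovary-intact group and, for each crosslinker, an ovariectomized group with empty capsules. Strontium acts on bone, so your femur scans need that matching.

At each weekly draw, measure progesterone, FSH and LH along with estradiol. Protect the draws from day 60 onward, as any gap between gels should be plainest then. Retrieve capsules both early and late, look for deposits, and stain with von Kossa.

For analysis, subtract the matching empty-capsule mean estradiol from the treated mean at day 90, then divide by the same difference at day 30. This retained fraction stays close to one if output lasts. Also fit each animal's slope beyond day 40 and compare the gels.

Should estradiol alone drop, look to the material before blaming luteinization. Mineral and falling estradiol in only the calcium animals point to the gel, although they cannot separate calcification from a stiffness effect. A drop with both gels, or increasing progesterone, calls for checking oxygenation, cell loss and luteinization. Retest before going past 90 days or changing the site, cell type or immune match.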